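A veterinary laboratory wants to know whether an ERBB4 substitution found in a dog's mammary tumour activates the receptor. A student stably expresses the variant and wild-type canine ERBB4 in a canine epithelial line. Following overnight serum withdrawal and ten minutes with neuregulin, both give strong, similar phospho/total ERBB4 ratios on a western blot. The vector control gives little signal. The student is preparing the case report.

**1. What can the report say about the variant?**

It can say that the receptor responds to ligand, but its activating status remains undetermined because prolonged deprivation has not been tested. Acute stimulation can conceal real differences. In human MCF10A cells, such differences can emerge after eight days without EGF, with serum still present, whether or not neuregulin is supplied. Sustained deprivation might favour cells that depend on ERBB4, although that explanation is unproven.

**2. Which experiment should the student do next?**

The student should blot cells kept under the extended deprivation used to assess growth. The right duration for this canine line is unknown, so the first task is to withdraw the growth factor or serum it depends on and sample over several days. Comparing human wild-type ERBB4 with the activating variant S303F will show whether, and when, the two separate.

Next, the student confirms expression in early-passage cells and sparsely plates the canine pair, the human pair and the vector control in complete medium. One day later, the cultures are washed and moved into deprivation medium, with or without 50 ng/mL neuregulin-1β throughout, and fed on matching days. At the chosen endpoint, lysates are probed for phospho-ERBB4, total ERBB4 and a loading control, with phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK as corroboration. A companion 96-well plate, starting at 2,000 cells per well, measures growth in the same media.

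**3. How should the new measurements be interpreted?**

Each variant's phospho/total ratio is divided by that of its own species' wild type under the same treatment, and receptor abundance is reported separately. Growth is final viability divided by viability at withdrawal, likewise normalised. Consistently higher phosphorylation indicates activation, especially if growth rises too, but no numerical cutoff is established. A negative counts only when S303F has worked, and it then calls for another host, such as IL3-deprived Ba/F3 cells.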